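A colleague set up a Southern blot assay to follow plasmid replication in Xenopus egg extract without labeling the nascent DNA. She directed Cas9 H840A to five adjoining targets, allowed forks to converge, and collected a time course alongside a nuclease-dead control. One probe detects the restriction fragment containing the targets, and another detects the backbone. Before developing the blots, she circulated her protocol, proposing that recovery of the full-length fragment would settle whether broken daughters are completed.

Using several targets to obtain plenty of breakage is a natural choice, but it can shut down the repair she hopes to see. Five tandem targets can hold synthesis at the no-repair level, perhaps because Cas9 stays attached, and blotting cannot reveal a product that was never made. A shift into large species would not prove completion either.

She should replace the array with six tet operators alternating with five same-strand Nb.BsmI sites at 23 bp intervals. After nicking and gel purification, she should bind Tet repressor for an hour and also supply it in the extract to keep the nicks open. A reaction without repressor becomes her control. If she needs Cas9, she should use one target and about six replicates. Two or three targets are an untested compromise.

Early undigested linear (L) and circular (C) daughter signals give the collapsed fraction, f = 2L/(L + C). At two hours, she should purify with phenol–chloroform, digest, and normalize the spanning band, including slightly shortened products, to backbone and control. Repair means exceeding 1 − f/2. Both calculations must allow for unreplicated plasmid, which her probes also detect.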